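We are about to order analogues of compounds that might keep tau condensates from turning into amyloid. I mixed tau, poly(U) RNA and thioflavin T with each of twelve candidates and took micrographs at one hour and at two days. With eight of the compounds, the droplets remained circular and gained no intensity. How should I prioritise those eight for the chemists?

The customary screen counts unchanged droplets as protected, but that can reward compounds that do nothing. Thioflavin T already stains young condensates, and fibrils can develop without any visible gain in brightness. Retest all twelve, with appearance removed from your hit criteria.

Follow total fluorescence in a sealed, temperature-controlled plate, starting at mixing and reading each quarter hour at 440 nm excitation and 485 nm emission. Include vehicle wells, and give each candidate its own blank of compound, RNA and 15 µM dye. After subtracting blanks, find when each clearly rising trace passes midway between its initial level and its plateau. Keep recording any that are still climbing. Divide that half-time by the vehicle half-time, and favour compounds with reproducibly large ratios.

Before ordering, take starting and final samples to the electron microscope. The vehicle's rise should come with new, unbranched fibrils on negatively stained grids. A flat trace means only that no conversion was detected, because a compound may quench or displace the dye. Time those candidates with a series of grids.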